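How many places in a picture attract our memory of a dot? Psychologists often fit a preset number of attracting points to people's recollections. If there are more, the fit merges neighbours and misplaces them. Any model given too few parts distorts those it has.

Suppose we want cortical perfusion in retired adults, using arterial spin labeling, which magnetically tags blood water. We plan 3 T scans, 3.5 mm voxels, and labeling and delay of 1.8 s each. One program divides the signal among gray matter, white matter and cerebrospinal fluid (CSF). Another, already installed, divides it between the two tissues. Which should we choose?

Here too, a count is settled before fitting, and anything uncounted must be credited elsewhere. The compartments correspond to the attracting points, and the uncounted one is CSF, which receives tagged water and keeps its label for seconds. The installed program hands that signal mostly to adjacent gray matter, exaggerating perfusion.

Choose the first program. Unlike the psychologists, we already know where the missing component lies, from the anatomical scan. Including it lowers estimates by roughly 10% in cortex and 30% in the choroid plexus, even at routine delays. Do not report the fitted CSF value as blood–CSF exchange, because it also collects signal from arteries crossing the fluid.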